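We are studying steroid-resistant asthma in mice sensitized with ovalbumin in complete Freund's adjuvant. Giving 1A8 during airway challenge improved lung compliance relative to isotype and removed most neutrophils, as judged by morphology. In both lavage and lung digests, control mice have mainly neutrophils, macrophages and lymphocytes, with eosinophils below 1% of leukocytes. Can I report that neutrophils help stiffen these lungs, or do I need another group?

Report the neutrophil contribution with the groups you have. Attribution becomes doubtful in eosinophil-rich, type 2 inflammation, where eosinophils may bear Ly6G and be depleted by 1A8 as well. A drop in their numbers would then call for a separate eosinophil depletion. Your challenged controls have almost none in either airways or tissue, so that explanation is implausible here. Present absolute neutrophil counts from your slides, show compliance for each mouse against the isotype group, and include the differential so that readers can see what kind of inflammation you treated.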